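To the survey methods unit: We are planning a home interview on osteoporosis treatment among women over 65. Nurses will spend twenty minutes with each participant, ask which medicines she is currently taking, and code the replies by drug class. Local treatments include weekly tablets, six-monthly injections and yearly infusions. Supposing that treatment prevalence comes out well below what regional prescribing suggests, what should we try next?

Reply: Look first at the fact that participants must decide for themselves what belongs in the answer. An open question about the present can miss things that happen rarely but keep working, probably because people don't think of them as ongoing. A woman infused last spring might sincerely say that she takes nothing. You would then undercount treatment, and might blame poor adherence.

For your drugs this is only a suspicion, borrowed from contraceptive surveys. There, asking about each method by name can uncover substantial use of clinic methods, sometimes doubling reports of implants and injectables. Even in that field the findings are mixed, so test it in a subsample.

Keep your opening question, then describe every treatment not mentioned and ask about it. Include women who said "none" and those who already named a tablet. State one reference period long enough to cover the yearly infusion, and save volunteered and prompted replies in separate fields. If omission explains the shortfall, the added reports should narrow it. Where they do, compare the nurses' results and ask for administration dates, since a prompted yes can also be mistaken.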